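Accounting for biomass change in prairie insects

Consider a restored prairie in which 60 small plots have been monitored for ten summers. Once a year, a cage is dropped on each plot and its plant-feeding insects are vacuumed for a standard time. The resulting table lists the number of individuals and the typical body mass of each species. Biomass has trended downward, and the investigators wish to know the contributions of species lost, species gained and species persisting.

Such a table arises from two processes. Populations change between summers, and the sampler captures a chance selection of the animals present. Either can remove a species from the list, and one collection per year offers no replicate with which to separate them.

Permuting individuals between years does not solve this. With annual totals retained, a proportional decline in all species survives permutation intact and is mistaken for noise. True turnover also enters the pool. The reference must therefore come from within a single collection.

First, divide each collection of N insects. Generate a Poisson number k with mean N/2, accepting only values from 1 to N − 1. Select k individuals randomly without replacement as half A. The others form half B.

Next, partition A against B and the reverse. Loss equals minus the biomass of species confined to the first sample, gain equals the biomass of those confined to the second, and the persisting term equals total change minus loss minus gain. These values are the controls at lag zero.

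Apply the same partition between years, pairing like-lettered halves. Results are stated per half-sample, since halves exaggerate the proportional noise of full collections. Use the first five years as starting points and retain lags supported by two or more year pairs.

Regress each term on lag, including the controls, with random effects for plot, initial year and later year. A signed square root helps with heavy-tailed residuals. Fit 1,000 random subsets, each containing any plot-year at most once, and report the median with the 2.5th and 97.5th percentiles. Real change appears as divergence from lag zero.

Finally, test robustness by omitting the controls, shifting the starting window, and excluding species found in fewer than 10% or 30% of plots. Inspect controls and coverage (approximately 1 − singletons/N) for drift over calendar years.

Agreement with field replicates rests on narrow evidence and should be checked locally, especially where insects aggregate. The procedure requires constant effort, cannot account for weather effects on capture, and does not demonstrate extinction.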